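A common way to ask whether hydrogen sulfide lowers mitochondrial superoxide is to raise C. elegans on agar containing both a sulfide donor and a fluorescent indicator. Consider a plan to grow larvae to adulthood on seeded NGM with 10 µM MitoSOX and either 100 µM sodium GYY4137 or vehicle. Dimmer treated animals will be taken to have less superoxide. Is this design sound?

As it stands, it is not. Sodium GYY4137 can quench MitoSOX on the growth plate at these concentrations, so the animals can look almost dark whether or not their superoxide has changed. The evidence is qualitative, and the chemistry is unknown.

Test the pairing before adding any animals. Prepare seeded plates with vehicle alone, donor alone, dye with vehicle, and dye with donor, following the planned mixing order and incubation time. Measure their fluorescence, and subtract from each dye plate its dye-free counterpart. If the dye with vehicle is too faint to judge, oxidize both dye groups equally. A weaker signal with donor means interference, since there are no worms to account for it.

If the signals match, keep the design and confirm any near-background worms by another method. If the signal drops, first try treating the worms, washing them, and staining them on donor-free plates. This remedy is unproven, because donor may carry over and its effect may fade. Validate it, or failing that an independent redox sensor, before claiming that superoxide fell.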